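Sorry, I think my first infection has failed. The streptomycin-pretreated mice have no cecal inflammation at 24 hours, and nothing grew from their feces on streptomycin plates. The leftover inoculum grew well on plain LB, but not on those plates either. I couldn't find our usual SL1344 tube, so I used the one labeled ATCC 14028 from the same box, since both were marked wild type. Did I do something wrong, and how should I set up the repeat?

The strain swap almost certainly explains it. SL1344 is streptomycin resistant, whereas ATCC 14028 is sensitive. Both are virulent wild types, so it's an easy mistake to make from those labels. Your inoculum was alive, as the LB plate shows, but residual streptomycin in the gut probably suppressed it, and your selective plates couldn't have detected any survivors. Plating the leftovers was exactly the right check.

For the repeat, get SL1344 from a backup stock or a neighboring lab. Before treating any mice, streak it beside the 14028 on plain LB and on streptomycin at 50 µg/mL. Both should grow on LB, and only SL1344 on streptomycin. If neither grows there, remake the plates and check the stock. If SL1344 is unavailable, an established streptomycin-resistant 14028 derivative works too, provided your approval covers it.

Use fresh mice and your lab's usual protocol. Typically, that means a four-hour fast and 20 mg streptomycin by gavage, then infection 24 hours later, after another short fast, with about 5 × 10^7 CFU of washed subculture in 100 µL PBS. Plate the inoculum on both media to confirm the dose, and include a few streptomycin-treated mice given only PBS. At 24 hours, expect roughly 10^8 to 10^9 CFU per gram of feces or more, and small, pale, thick-walled ceca.

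Treat any remaining mice from this run as infected and keep monitoring them, since surviving 14028 can still cause systemic disease. Plating their feces on XLD without streptomycin will show whether they're shedding. Once you have verified SL1344, freeze your own stock with the resistance written on the tube.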